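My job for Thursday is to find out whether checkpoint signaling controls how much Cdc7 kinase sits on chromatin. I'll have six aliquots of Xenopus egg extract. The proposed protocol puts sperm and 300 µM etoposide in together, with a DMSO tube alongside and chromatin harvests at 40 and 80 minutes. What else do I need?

Etoposide at this dose, present as sperm enter egg extract, stunts the nuclei and causes a Cdc7 drop that persists without checkpoint signaling. A weak band alone therefore won't answer my question. Since not every lab sees the same thing, I'll test our batch.

I need additions at 0 and 30 minutes, each with and without 5 mM caffeine to block the checkpoint, plus matching DMSO tubes. I'll record Cdc7, checkpoint activation and nuclear size at 90 minutes. If only time-zero dosing causes those defects and later dosing still triggers signaling, I'll switch to 30 minutes.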